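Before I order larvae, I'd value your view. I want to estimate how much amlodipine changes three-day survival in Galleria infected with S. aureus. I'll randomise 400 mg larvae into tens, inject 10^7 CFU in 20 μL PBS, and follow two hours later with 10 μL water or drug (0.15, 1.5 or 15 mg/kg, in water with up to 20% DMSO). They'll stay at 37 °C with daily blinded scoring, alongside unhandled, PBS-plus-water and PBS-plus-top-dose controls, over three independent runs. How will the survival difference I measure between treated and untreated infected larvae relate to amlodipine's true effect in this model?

Let's start with the solvent, since the untreated larvae get only water. At most we inject 2 μL of DMSO into 400 mg, roughly 0.5% of body volume. Galleria generally tolerate that, and our PBS-plus-top-dose group tests drug, solvent and double injection together. To hide a useful benefit, DMSO would need to kill an extra one or two larvae in ten, which should show there across the runs. Harm confined to infected larvae would escape that control, but a large effect at this exposure seems unlikely. Matching DMSO in the infected comparator would cheaply close that gap.

Next we check the challenge. A dose of 10^7 CFU is heavy, so a virulent strain could leave few survivors by day three. That would limit sensitivity to modest protection, but the three-day difference would still be valid for this challenge, and daily scoring could reveal delayed deaths.

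So we should expect the measured difference to track amlodipine's true effect at these doses and this timing, without substantial masking by DMSO, provided the top-dose controls survive as expected. With thirty larvae per arm, the uncertainty could be roughly 25 percentage points either way, probably much larger than any solvent bias.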